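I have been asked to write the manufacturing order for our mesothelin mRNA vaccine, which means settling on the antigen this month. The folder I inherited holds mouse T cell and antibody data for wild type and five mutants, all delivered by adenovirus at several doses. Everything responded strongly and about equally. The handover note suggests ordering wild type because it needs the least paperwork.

A strong adenoviral vector can flatten real differences between antigens, even on dilution, possibly because output per transduced cell stays high. That idea is unproven, but I could be ordering an inferior mRNA. I will first compare all six as 1.5 µg mRNA in lipid nanoparticles, primed and boosted intramuscularly in about ten mice each. My pilot must place wild type above background and clearly below its adenoviral response. Mutants aimed at antigen-presenting cells also need testing in human dendritic cells. Then I can choose using confidence intervals on the ratios to wild type.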